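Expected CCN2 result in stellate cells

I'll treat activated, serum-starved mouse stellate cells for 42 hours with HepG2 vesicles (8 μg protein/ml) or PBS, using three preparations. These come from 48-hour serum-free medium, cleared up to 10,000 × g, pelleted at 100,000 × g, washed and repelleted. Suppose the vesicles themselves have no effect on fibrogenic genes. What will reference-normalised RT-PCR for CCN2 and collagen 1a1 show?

From the stellate cell's position, little differs between your two treatments. It is already activated, attached to stiff plastic and making its own TGF-beta, so it transcribes CCN2 and collagen 1a1 strongly. Serum withdrawal lowers that drive somewhat, and a medium change may briefly raise CCN2, which responds quickly to handling. That pulse fades within hours and occurs in both arms. Forty-two hours without serum should not return the cells to quiescence, so they will still be in the state you want to measure.

The cell also meets whatever pelleted alongside the vesicles, including protein aggregates. To shift the result, this material would have to deliver a sustained fibrogenic or toxic signal. Serum-free collection removes the main source of bulk contaminating protein, the 10,000 × g spin removes debris, and washing and repelleting dilute soluble factors by roughly a hundredfold or more. Some aggregates will remain, but they are only part of an 8 μg/ml dose, and there is no particular reason to expect them to move genes that are already strongly expressed. Their contribution would matter mainly if you saw a change and wanted to credit it to vesicles.

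The vesicles might also bring in human CCN2 RNA that your primers could recognise. However, they carry very little intact mRNA, and what remains after 42 hours and rinsing should be negligible beside the cells' own abundant transcript.

Under your assumption, expect both CCN2 and collagen 1a1 to be readily detected and essentially the same in vesicle-treated and PBS-treated cells. Reference-normalised fold changes should sit near 1, with ordinary scatter of roughly a few tenths of a cycle and no consistent direction across the three preparations.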